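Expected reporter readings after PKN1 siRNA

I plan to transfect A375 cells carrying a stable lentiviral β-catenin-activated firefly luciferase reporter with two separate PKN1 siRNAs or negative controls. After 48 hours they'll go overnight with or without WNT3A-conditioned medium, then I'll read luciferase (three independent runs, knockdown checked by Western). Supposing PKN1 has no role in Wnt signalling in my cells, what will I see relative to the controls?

Let's write the signal as cell number, times reporter transcription per cell, times light produced per transcript. Both groups share the integrated reporter, transfection reagent and conditioned medium, so those should cancel. We need to ask what else could differ if PKN1 has no role in Wnt signalling.

Could knockdown raise luciferase output generally? We would need PKN1 loss to enhance expression from the integrated cassette or stabilise the enzyme, and a convincing false signal would take something like a doubling. Nothing here suggests such an effect. An off-target interaction could shift one siRNA's readings, but two different sequences are unlikely to share it. A general multiplier would also scale stimulated and unstimulated wells alike, leaving fold induction unchanged, provided basal readings are above background.

Cell number doesn't automatically cancel, because we are reading firefly alone after nearly three days of knockdown. If we had 20% fewer cells, we would get roughly 20% less light. A modest shift is possible, but halving the signal would take a loss obvious under the microscope, and comparing each siRNA with its own unstimulated wells removes most of that effect too.

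So we expect both PKN1 siRNAs to read about the same as the negative controls: low without WNT3A, strongly induced with it, and with similar fold induction, even though the Western shows that PKN1 is depleted.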